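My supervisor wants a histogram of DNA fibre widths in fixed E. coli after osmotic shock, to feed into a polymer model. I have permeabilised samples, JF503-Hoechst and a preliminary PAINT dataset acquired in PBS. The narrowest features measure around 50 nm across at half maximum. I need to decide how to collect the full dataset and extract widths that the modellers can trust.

These widths include localisation blur. For Gaussian profiles, observed width² ≈ true width² + (2.355σ)², so precision σ could dominate my thinnest fibres. More PBS movies won't fix that.

I'll acquire in fresh 100 mM Tris, 100 mM cysteamine and 10 mM NaCl, finally adjusted to pH 8.0. Although PAINT requires no switching agent, this mixture brightens the probe and should cut σ by about a third, without the thiol appreciably shortening events. I'll confirm photons, nearest-neighbour precision and durations against PBS in the same cells, then merge localisations and fit widths.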